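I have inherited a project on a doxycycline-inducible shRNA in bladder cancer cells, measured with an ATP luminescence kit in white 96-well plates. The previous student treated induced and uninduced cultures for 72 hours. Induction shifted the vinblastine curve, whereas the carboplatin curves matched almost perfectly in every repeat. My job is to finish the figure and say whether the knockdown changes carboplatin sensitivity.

I will add a 120-hour carboplatin exposure alongside a fresh 72-hour one before giving an answer. Cells with platinum damage can arrest for days while still making ATP, so an early reading may lump them together with real survivors and hide a large difference. Perfect repeats would simply reproduce that error. The vinblastine shift shows only that three days suits vinblastine.

Because the kit lyses cells, each time point needs its own plate, plus one to read at dosing. I will include the control vector with and without doxycycline, maintain induction throughout, and do three independent experiments. I will try 2,500 to 5,000 cells per well and check that untreated cultures keep growing and stay within the kit's linear range. The dilution series must reach lower, as five days will probably reduce the IC50.

For analysis, each condition gets divided by its own carboplatin-free wells from the same day. Fold resistance is IC50(induced)/IC50(uninduced), with a confidence interval built from the log ratio of each experiment. The vector pair will show whether doxycycline itself contributes.

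The knockdown might also slow growth and mimic resistance. I will therefore compare GR = 2^[log(T/T0)/log(U/T0)] − 1, using treated (T), untreated (U) and starting (T0) luminescence.

Should the ratio move between days three and five, I will blot for cleaved PARP and caspase-3 on day five and replate washed cells to see which form colonies. Removing drug on day three and reading on day five will help show whether the extra exposure or the extra wait matters.

I am extrapolating from sparse protein-stain evidence with an unproven mechanism, so I cannot assume a gap will open or that five days is ideal. Every ratio in the figure will carry its exposure time. If both sets of curves overlap, the legend will say that no effect was detectable through 120 hours.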